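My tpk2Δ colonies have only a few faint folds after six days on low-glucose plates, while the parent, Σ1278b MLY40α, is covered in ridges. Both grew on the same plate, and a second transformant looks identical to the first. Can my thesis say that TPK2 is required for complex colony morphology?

**Best answer:** Those plates cannot support that claim. MLY40α carries a RIM15 nonsense mutation, 1216G>T, which scarcely affects wrinkling alone but strongly enhances tpk2Δ. Both transformants are therefore double mutants, and even the exact parent is a misleading control.

Confirm by sequencing that RIM15 is intact in the partner strain MLY41a, delete TPK2 there, and compare with MLY41a itself. Expect a weak or undetectable change. Keep comparisons within one mating type, because MATα colonies in this lineage are also slightly less complex regardless of RIM15.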